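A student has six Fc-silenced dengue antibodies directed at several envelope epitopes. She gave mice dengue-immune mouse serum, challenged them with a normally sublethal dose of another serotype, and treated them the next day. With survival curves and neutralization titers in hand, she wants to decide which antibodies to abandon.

**What produces these survival differences?** Protection appears to depend partly on outcompeting the transferred antibodies, so each curve reflects both candidate and serum.

**Can she abandon the failures?** Not yet. Humans make different antibody repertoires, and a candidate failing against mouse serum may protect against human serum. She should first retest in mice, ideally using two or more human donors separately.

**Which culture measurement helps?** Across epitopes, suppression of that same serum's enhancement in K562 cells tracks protection better than neutralization or avidity. Evidence is thin, so she should check it against survival.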